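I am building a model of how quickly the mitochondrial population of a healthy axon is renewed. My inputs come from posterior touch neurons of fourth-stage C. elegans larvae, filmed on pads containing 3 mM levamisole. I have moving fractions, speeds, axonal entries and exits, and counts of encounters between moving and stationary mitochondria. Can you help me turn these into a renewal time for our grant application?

Secure drug-free inputs before fitting anything. At your dose, levamisole roughly doubles the moving fraction while cutting anterograde speed by about a quarter. It also makes encounters more frequent, so your model could predict renewal that is too fast. Halving every input would fail because the biases run in different directions. A plausible ratio of entries to exits offers no reassurance, since it can stay near two either way.

First, film matched larvae under a microfluidic membrane in buffer. Include a levamisole pad group and a levamisole membrane group, keeping device pressure, region, duration, and scoring fixed. If the two treated groups agree and differ from the untreated one, the drug explains the shift. This check matters because the evidence is limited, especially for turnover.

Next, estimate each input separately. For each direction, flux per hour per 100 μm is 100 × number moving / (hours recorded × micrometers observed). Flux is noisy, so choose animal numbers from your pilot variance.

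Finally, fit the model to untreated animals only, and state that restrained worms may still differ from crawling ones.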